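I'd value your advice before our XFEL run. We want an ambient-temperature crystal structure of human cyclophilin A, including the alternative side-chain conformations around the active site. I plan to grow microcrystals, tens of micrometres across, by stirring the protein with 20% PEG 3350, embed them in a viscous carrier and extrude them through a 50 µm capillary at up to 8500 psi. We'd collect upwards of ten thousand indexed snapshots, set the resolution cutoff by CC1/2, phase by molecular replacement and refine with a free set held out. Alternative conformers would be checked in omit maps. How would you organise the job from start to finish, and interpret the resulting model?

A viscous extruder pushes crystals out hydraulically, with no applied electric field, and each femtosecond pulse records diffraction largely before damage develops. Could the pressure leave a mark? Your 8500 psi is about 0.6 kbar, which compresses a protein by roughly half a percent, reversibly, and it falls to ambient at the exit. The slow stream then takes roughly tens of milliseconds to reach the beam, while these side chains exchange in about a millisecond or less. So the crystals will have relaxed, and I'd go ahead.

First I'd grow a uniform slurry, filter out anything likely to clog, and confirm diffraction and steady flow in the carrier. Then I'd collect while watching hit rates, refine the detector geometry, index and merge, continuing until CC1/2 stabilises, ideally beyond 2 Å. After molecular replacement, I'd refine one conformer, then add alternatives where difference and omit density support them, following R-free. Look especially at Arg55, Met61, Ser99 and Phe113.

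You can read the supported conformers as the crystal's ambient-temperature ensemble, with their occupancies as approximate populations.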